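Because a protein's functions share structural parts, removing one can disable another and exaggerate the first's importance. Replacing a Golgi enzyme's stem with a very short linker nearly abolishes activity, possibly through misfolding. The native sequence looks essential until a medium-length linker restores activity. It takes several different alterations to reveal what one has really done.

**Worked case**

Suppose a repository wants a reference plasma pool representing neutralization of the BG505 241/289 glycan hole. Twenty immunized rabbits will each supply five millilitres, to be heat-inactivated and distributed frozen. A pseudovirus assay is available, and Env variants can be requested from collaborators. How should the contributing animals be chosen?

Selection means inferring specificity from whatever destroys activity, so it admits anything else that the same change destroys. The natural choice, the 289 knock-in P291S, resembles the short linker: besides filling the hole, it blocks neighbouring C3/V4 antibodies. The pool could thus represent two epitopes under one name. However, while one successful linker settles the enzyme question, no single Env mutant settles this one.

Since P291S escape is insufficient, select on a pattern. Test each plasma against individual 241, 289 and 465 knock-ins, removals of glycans 339, 363 and 392, and changes at 357–360 and 396. Calculate 100 × mutant ID50 / parent ID50, treating values below 50% as losses. Exclude plasmas impaired at 357–360 or 396, which may contain C3/V4 or C3/465 responses. Pool those impaired at 241 that largely tolerate C3/V4 changes, after checking footprints for fusion-peptide antibodies.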